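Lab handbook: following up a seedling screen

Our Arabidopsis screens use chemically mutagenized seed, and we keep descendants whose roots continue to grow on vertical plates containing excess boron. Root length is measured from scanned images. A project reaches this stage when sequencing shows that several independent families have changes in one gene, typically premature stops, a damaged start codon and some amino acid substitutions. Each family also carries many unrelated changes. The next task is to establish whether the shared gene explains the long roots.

1. Recreate several exact changes, including a missense and an apparent null, at the native locus of the unmutagenized parent. Even early stops may leave activity, so deleting the gene could give the opposite phenotype.
2. Grow the parent, reconstructions and original mutants together on the screening medium and on normal medium. Related stresses and reporters can hide a reversal.
3. Call an allele sufficient when its reconstruction matches the original mutant.
4. Use a deletion only as a comparator. It will often agree, but a boron-sensitive deletion cannot exclude the gene.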